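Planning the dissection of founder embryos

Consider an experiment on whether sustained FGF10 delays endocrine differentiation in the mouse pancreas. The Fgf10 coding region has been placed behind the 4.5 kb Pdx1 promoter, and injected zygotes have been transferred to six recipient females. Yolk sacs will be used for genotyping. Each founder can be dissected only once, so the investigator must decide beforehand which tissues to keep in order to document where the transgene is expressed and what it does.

The customary plan is to keep pancreas, duodenum and posterior stomach and to dismiss expression elsewhere as an integration effect. Its flaw is that the cargo can change the expression pattern. Early lung contains a little PDX1, which normally disappears by about E14.5. FGF10 apparently preserves and expands the expressing cells, and secretion lets a few of them reshape a large region. Severe lung malformation, which can be fatal at birth, should be anticipated in about half of founders.

1. List organs that share the target's origin and respond to the cargo, consulting receptor patterns and knockout phenotypes. Lung qualifies because it derives from foregut, carries FGFR2b and requires FGF10.
2. Stain wild-type candidates for PDX1 at bud stages, around E12.5 for lung, with exposures that reveal weak signal. A blank late section does not establish a negative control.
3. Collect before birth and keep the lungs of every founder along with the digestive organs. Inspect them for enlarged lobes and widely spaced terminal branches.
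4. Process all five lobes under separate labels. This is the most important precaution, because the abnormality may occupy only one.
5. Establish local production by transgene-specific RT-PCR and in situ hybridization, since secreted protein travels. Examine several levels to find small expressing clusters.
6. Take negatives from nontransgenic littermates. A transgenic lobe that looks normal may have met FGF10 earlier.
7. Co-stain for FGF10 and PDX1, whose late persistence supports maintenance of an early population.
8. Count affected independent founders, as recurrence implicates the construct. An effect of frequency p appears at least once in n founders with probability 1 − (1 − p)^n, about 97% for five founders at one half.

The frequency is approximate and refers to visible malformation, so transcripts may be detected at a different rate. The mechanism is inferred from staining, and repressor elements missing from the fragment may also contribute. Other organs must be tested before being called negative.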